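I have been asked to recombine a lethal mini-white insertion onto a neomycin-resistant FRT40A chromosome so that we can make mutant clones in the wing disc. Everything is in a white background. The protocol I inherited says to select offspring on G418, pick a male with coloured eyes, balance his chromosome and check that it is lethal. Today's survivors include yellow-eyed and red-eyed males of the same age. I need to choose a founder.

This chromosome has passed through female meiosis, so a hidden second insertion could have separated just as it would in a backcross. Our allele might be the yellow one. Both insertions could be lethal, and even altered target expression would not prove I had the right one.

I will balance several males of each shade individually, then test them by PCR across the junction between the element and our gene. Only positives go forward. Since red positives might carry both elements, I will also check copy number before attributing any clone phenotype to the gene.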